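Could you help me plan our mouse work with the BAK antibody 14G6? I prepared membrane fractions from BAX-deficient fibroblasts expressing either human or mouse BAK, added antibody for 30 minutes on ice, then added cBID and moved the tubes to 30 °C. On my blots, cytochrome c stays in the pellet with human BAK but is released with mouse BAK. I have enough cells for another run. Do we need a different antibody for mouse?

Keep 14G6, and let it bind at 30 °C before you add cBID. It binds mouse BAK slowly, possibly because a loop must move to expose the epitope, though that explanation is unproven. After the cold step, much of the mouse protein can still be free. Warming with cBID already present lets activation destroy the epitope, and released cytochrome c cannot be recalled. Your faster-binding human control would not reveal this.

1. Split both fractions, and pre-incubate with 5 µg antibody per 50 µL for 30 minutes, one set on ice and one at 30 °C. These are starting conditions.
2. Take an aliquot of each for a native gel shift.
3. Add cBID and measure release as before. Protection should improve along with binding.
4. Include equally warmed tubes without cBID, with and without antibody, since heat can itself activate BAK.
5. If protection is partial, lengthen the pre-incubation until binding levels off, then increase the antibody.

Judge mouse reactivity from the warmed set, and state the pre-incubation temperature when you report it.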